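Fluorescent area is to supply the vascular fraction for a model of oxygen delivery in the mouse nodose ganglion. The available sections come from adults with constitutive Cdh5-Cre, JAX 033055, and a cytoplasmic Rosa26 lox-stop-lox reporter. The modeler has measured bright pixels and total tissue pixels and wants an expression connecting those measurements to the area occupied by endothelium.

A cell fluoresces if Cre removed its stop cassette at any point in its ancestry. Reporter area therefore sums every lineage with such a history, regardless of present Cdh5 expression.

For this strain, that includes nearly all nodose and dorsal root ganglion neurons, probably through fleeting embryonic promoter activity. Ignoring overlap, the bright area is R = E + B + fN. Here E is labeled endothelial area, B is labeled blood-lineage area, N is neuronal area, and f is the labeled share of that area.

Dividing by tissue area T shows that R/T exceeds E/T by (B + fN)/T. Because f approaches one and neurons fill much of the ganglion, the error can exceed the quantity sought. By contrast, f should be near zero for stellate sympathetic neurons, or for dorsal root ganglion neurons under Tie2-Cre.

Consequently, measure E directly from CD31-stained tubular profiles and use E/T. Since evidence across reporters is sparse, check neuronal labeling with NeuN in several untreated adults, taking vessels as the positive reference and reporter-negative littermates as the blank.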